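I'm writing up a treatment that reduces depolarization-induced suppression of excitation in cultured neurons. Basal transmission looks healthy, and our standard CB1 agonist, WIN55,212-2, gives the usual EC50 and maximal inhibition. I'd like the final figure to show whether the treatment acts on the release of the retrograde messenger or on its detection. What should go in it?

Detection is still an open question. WIN's high efficacy can mask a receptor defect severe enough to silence most endocannabinoid signaling, without any movement in its curve. Build the figure around three agonists in matched cultures.

The first panel should show 2-AG, starting at 0.1–10 µM and reaching a plateau, which tests the messenger independently of its production. The second should show THC at 0.01–1 µM, because a partial agonist has little receptor reserve to hide behind. Put WIN third. Collect everything at 0.1 Hz to preserve THC's effect, plot 100 × (1 − drug response/baseline response), and compare logistic EC50s and maxima.

Three unchanged curves favor a supply problem. Deficits in the first two panels indicate impaired CB1 signaling, whatever WIN does. Follow those up with submaximal 2-AG plus 1 µM JZL184 to assess breakdown, and with 30 nM capadenoson and 10 nM cyclopentyladenosine to see whether A1 signaling also suffers.

Experience elsewhere is mixed, so confirm whichever pattern you get in a fresh preparation.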